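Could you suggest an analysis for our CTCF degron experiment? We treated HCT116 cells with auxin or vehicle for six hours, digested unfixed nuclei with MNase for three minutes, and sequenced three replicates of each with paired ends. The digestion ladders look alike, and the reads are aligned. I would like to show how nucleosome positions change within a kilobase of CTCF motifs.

Profile the flanks with 162–188 bp fragments, leaving out the 147 bp class, and plot 122–137 bp separately. In mild native digests, CTCF-bound motifs can yield that shorter size, so an ordinary mononucleosome filter might score CTCF as a nucleosome in your vehicle samples.

Results vary between labs, so first plot length against motif distance for vehicle, and keep your lower cutoff above the central cluster.

That cluster may also contain fragile nucleosomes. Before naming it or claiming CTCF has gone, obtain H3 ChIP at two digestion strengths and CTCF ChIP under both treatments.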